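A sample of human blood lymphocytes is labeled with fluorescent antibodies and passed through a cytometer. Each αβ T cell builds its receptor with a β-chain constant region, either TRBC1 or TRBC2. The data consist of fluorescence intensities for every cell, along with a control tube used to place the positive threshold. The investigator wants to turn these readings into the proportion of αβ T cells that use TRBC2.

**Step 1. Describe the cells.** Let p be the true TRBC2 fraction. Ignoring the few cells with both chains or neither, the TRBC1 fraction is 1 − p.

**Step 2. Describe detection.** Only a fraction s of TRBC2+ cells stains above threshold, so the direct count is sp. Because s depends on reagent and donor, clones are not interchangeable and no fixed correction applies. Under indirect staining, SAM.2 can miss anywhere from a small share to over a third of the positives. A fluorescence-minus-one control measures background and cannot reveal s.

**Step 3. Try normalizing.** Dividing by the single positives gives sp / (sp + 1 − p), which is below p whenever s is below 1. Supposing p = 0.60 and s = 0.70, the direct count is 42% and the normalized count is still only 51%.

**Step 4. Locate the missing cells.** If TRBC1 is stained well in the same tube, they appear as a double-negative fraction, (1 − s)p. Dual staining therefore makes the error visible.

**Step 5. Build the assay.** Combine anti-TRBC2, such as JX1.1 or KFNM, with directly conjugated JOVI.1 for TRBC1, CD3, TCRγδ and a viability dye. Verify that the mixture does not weaken JOVI.1 and that any secondary binds only its intended primary. Gate live, single CD3+TCRγδ− lymphocytes.

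**Step 6. Validate and count.** Findings differ between laboratories, so check several healthy donors yourself. Require two distinct clusters, about 1–2% double positives, no more than about 3% double negatives, and TRBC2+ and TRBC1-negative percentages within a few points. Then report 100 × TRBC2+ cells / all gated cells.

**Step 7. Derive the fallback.** The quantity 100 × TRBC1-negative cells / all gated cells does not involve s. Use it, labeled as inferred, only for healthy, resting cells with two clean TRBC1 peaks divided at the valley. Patient samples need dual staining, because tumors may lack both chains and TRBC1 alone can yield spurious dim subsets.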